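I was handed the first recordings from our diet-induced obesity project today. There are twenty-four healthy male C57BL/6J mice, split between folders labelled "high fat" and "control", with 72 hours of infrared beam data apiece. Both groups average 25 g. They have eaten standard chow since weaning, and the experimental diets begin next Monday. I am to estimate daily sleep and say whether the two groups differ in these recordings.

A hasty write-up would take the folder names at face value and dismiss these sleep estimates as unreliable, wasting a usable baseline.

I would distrust beam scoring if one group were obese or had just switched food. It can hide the extra sleep that EEG detects in obese mice, whether the cutoff is 20, 30, 40 or 50 seconds, and a new diet can shift sleep without a matching shift in activity. But the diets have not started. These are all lean mice on their lifelong chow, for which the ordinary rule agrees with EEG roughly nine times in ten.

So I will score every stretch of at least 40 seconds without a beam break as sleep, sum those stretches for each mouse by light and dark phase, and average over the three days. Then I will report the group difference with a confidence interval, treating each mouse as one observation and calling the outcome estimated sleep. This job needs no EEG, although a sleep comparison after Monday would.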